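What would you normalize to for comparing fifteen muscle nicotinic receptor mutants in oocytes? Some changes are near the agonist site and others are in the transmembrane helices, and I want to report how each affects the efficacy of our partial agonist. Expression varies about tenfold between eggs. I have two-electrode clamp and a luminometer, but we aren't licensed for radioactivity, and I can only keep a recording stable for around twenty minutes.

I'd normalize the maximal partial agonist current to the maximal acetylcholine current in the same oocyte. That cancels expression differences and fits within twenty minutes.

First get concentration-response curves for both agonists on each mutant, using separate oocytes, because a concentration that saturates wildtype may fall well short in a binding-site mutant. Then measure the ratios:

- Hold at -60 mV in nominally calcium-free Ringer with 1 µM atropine to limit endogenous chloride and muscarinic responses.
- Apply acetylcholine, partial agonist, then acetylcholine again, each at about ten times its EC50 and just long enough to peak. Wash for three to five minutes between applications.
- Divide by the mean of the two acetylcholine peaks, rejecting runs where they differ by more than about 20%.
- Collect six to ten oocytes per mutant from at least two frogs, with wildtype in each batch. Adjust the RNA to keep currents below roughly 5 to 10 µA.

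Watch for a falling response at high concentrations or a rebound on washout. Both suggest channel block, which can masquerade as low efficacy. Comparing ratios at -40 and -80 mV helps expose it.

Report the ratio as relative efficacy, alongside both EC50s, because mutations can change the acetylcholine response too. A transmembrane mutation that favors opening can push the ratio toward one without doing anything specific to your compound.

If acetylcholine never reaches a plateau in a binding-site mutant, dividing by it will inflate the ratio. Try a few chemically different agonists, including ones that are weak on wildtype, since they may depend less on the altered residue. Use the least affected as your positive control, and normalize to it only if it plateaus in every construct being compared, including wildtype.

Two additions are worthwhile for selected mutants:

- If acetylcholine currents are unusually small, use your luminometer to separate poor surface expression from poor function. Add an extracellular HA tag, check that it leaves function intact, and label intact oocytes after recording with anti-HA and an HRP-conjugated secondary. Subtract the background from uninjected eggs and compare current per unit signal with tagged wildtype.
- If you need absolute efficacy, arrange single-channel recordings of the two or three most interesting mutants and measure open probability within clusters. This is also the best fallback when both agonists give the same maximum.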